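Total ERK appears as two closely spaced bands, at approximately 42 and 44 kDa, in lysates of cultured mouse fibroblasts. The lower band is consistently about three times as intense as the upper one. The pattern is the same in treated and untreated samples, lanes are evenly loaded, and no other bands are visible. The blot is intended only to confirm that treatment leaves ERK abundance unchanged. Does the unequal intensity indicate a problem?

No, this is the expected pattern. The upper band is ERK1 (44 kDa) and the lower is ERK2 (42 kDa), which is the more abundant isoform in mouse fibroblasts. A ratio of around three to one is entirely ordinary. Antibodies can also recognise the two unequally, so the band ratio isn't an exact measure of their relative amounts.

With even loading and the same pattern in treated and untreated samples, the blot supports your conclusion that treatment has no detectable effect on ERK abundance. There is nothing to troubleshoot.

To put a number on it, use an exposure in which the stronger ERK2 band is unsaturated, since saturation could hide a real difference. Measure both bands together with the same size of box in every lane, subtract local background, and normalise to a total protein stain or an independent loading control. Then express treated values relative to untreated ones across your biological replicates.

For the figure, keep both bands in the crop, mark the molecular weights, and label the doublet as total ERK1/2.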